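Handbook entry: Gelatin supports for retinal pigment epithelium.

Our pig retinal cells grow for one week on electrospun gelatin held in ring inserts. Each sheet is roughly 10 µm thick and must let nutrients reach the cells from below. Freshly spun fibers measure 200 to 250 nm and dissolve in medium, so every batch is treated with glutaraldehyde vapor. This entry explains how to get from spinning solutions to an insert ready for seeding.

1. Lay down 175 µm of polyvinylpyrrolidone (PVP) fibers, and spin the gelatin on top. This matters most, because the damp crosslinking vapor can fuse gelatin treated alone, even in a frame.
2. Store both layers together in a desiccator, since PVP draws water from air.
3. Expose them together over 25% glutaraldehyde for 90 minutes at room temperature, sealed inside a fume hood. Weaker treatment sacrifices lifetime in medium.
4. Accept a filmy underside. The PVP apparently takes up the moisture as it collapses, leaving the gelatin fibers distinct and their pores open.
5. Clamp dry, gelatin upward, without bending. The film supports the sheet but cracks easily.
6. Immerse to remove the PVP. Block leftover aldehyde with 2 M glycine for four hours, rinse twice in buffered saline, and soak in medium.
7. Image both faces of spare pieces by electron microscopy, measuring about 100 gelatin fibers before and after treatment. Diameters should match. Evidence for the protection is limited, so run a gelatin-only sheet alongside your first batch.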